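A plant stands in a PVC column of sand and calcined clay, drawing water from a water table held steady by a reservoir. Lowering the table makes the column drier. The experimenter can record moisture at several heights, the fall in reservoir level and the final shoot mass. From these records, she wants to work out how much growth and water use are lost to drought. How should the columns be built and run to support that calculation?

Begin with the quantity sought: fractional growth loss = 1 − (droughted shoot mass / control shoot mass). Both masses reflect the container and medium as well as the water supply. Harm from the materials need not cancel in this ratio, because rooting depth affects which water a plant can reach.

Two requirements follow. First, every pipe needs a polyethylene liner, since bare pipes can leave soybean stunted and shallow-rooted even when well watered. Borders count too, because their size determines shading. This effect is unexplained and known from only one soybean system, so check shoot mass and rooting depth in replicates with and without liners before dropping them.

Second, the particular clay must carry healthy plants to maturity in advance. Good wicking is compatible with necrotic leaves and premature death.

The remaining steps establish the water supply.

1. Blend granitic sand and clay 60:40 by volume.
2. In a capped pipe 10 cm wide and 40–60 cm tall, place mix over 5 cm of gravel at the inlet. Attach a sight tube and a reservoir-fed float valve.
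3. Lay 36-µm nylon mesh on top and couple on a 50-cm rooting pipe.
4. Insert the liner, open below so that mix contacts mesh, and fill while tapping.
5. Hold the water table 2 cm below the mesh, saturate from above, and drain until readings settle, about four days.
6. Sow, cap until emergence, and add 1 cm of gravel mulch.
7. After establishment, lower the drought tables to levels chosen from a plot of moisture against height.

When storage is steady and other losses are negligible, inflow equals plant water use. Hence water use = fall in reservoir level × reservoir cross-sectional area. Exclude about four days after each table change, confirm steady profiles, and check that loss nearly stops once shoots are removed.

Finally, examine some control roots. If growth is poor, check liner, clay and surface moisture. A dry top may call for a shorter column.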